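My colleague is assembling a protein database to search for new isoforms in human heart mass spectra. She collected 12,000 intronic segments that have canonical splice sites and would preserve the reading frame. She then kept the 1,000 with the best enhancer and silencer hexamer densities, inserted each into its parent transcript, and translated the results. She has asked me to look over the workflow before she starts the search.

The translation is fine, but the selection should be redone, since an exon left out of the database cannot be identified in the search. Her filter sees only the inside of each segment. It admits unspliced stretches from regions where all the sequence looks favorable, and rejects exons that are distinctive only against their local background. Real exons typically carry more enhancers and fewer silencers than their adjoining introns, whereas most false candidates resemble theirs.

I recommended returning to all 12,000 and extracting three sense-strand pieces for each. One is the segment with 3 nucleotides removed from both ends. The others are 100 nucleotides of upstream intron, stopping 20 short of the segment, and 100 of downstream intron, beginning after the first 6. These margins exclude the main splice signals.

She should search each piece on its own and tally the nucleotides touched by any motif, with no double counting. That gives a covered proportion for the segment, De, and one for the two intronic pieces combined, Di. The replacement score is (De − Di) / max(De, Di), taken as zero when both proportions are zero. Enhancers and silencers each get a score, and the silencer filter stands to improve most.

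As a check, annotated exons should come out around +0.25 for enhancers and −0.4 for silencers on average, with repeat-free pseudo-exons close to zero. She can cross-validate her thresholds on those controls, initially keeping enhancer scores over +0.14 and silencer scores under −0.22. Whether requiring both helps is not established, so she should test that on controls she has held back.

I also asked her to assess antisense Alu segments against Alu pseudo-exons, because they often pass the silencer threshold without being spliced. Segments below 46 nucleotides, or next to introns below 126, should be labeled as beyond the score's tested range. Its support comes mainly from ancient coding exons, so anything with heart junction reads should stay in the database even if it scores poorly.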